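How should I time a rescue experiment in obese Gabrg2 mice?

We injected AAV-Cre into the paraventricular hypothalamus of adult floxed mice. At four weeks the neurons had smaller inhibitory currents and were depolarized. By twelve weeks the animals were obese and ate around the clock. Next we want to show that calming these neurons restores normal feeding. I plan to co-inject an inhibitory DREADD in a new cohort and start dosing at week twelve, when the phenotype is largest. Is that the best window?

First find out whether there will be neurons left to calm. Adult γ2 deletion can look like clean disinhibition at four weeks and kill the cells by weeks eight to twelve. Obesity with flattened feeding is also what a paraventricular lesion produces, so a failed rescue could simply mean that its target was gone.

Collect brains at about four, eight and twelve weeks. Stain for cleaved caspase-3 and count neurons with NeuN or Nissl, independently of the viral reporter. Include Cre-injected wild types to detect vector toxicity. Patching cannot settle this, because it samples only survivors. The evidence for degeneration is largely qualitative, so establish your own timing.

Then schedule the rescue before cell loss begins, provided feeding has already changed by then. If both start together, you cannot attribute the phenotype specifically to overactivity.

To ask whether rhythmic γ2 expression organizes feeding, combine the floxed allele with a Cre-activated constitutive copy and inject adults. Confirm steady, near-normal protein, preserved inhibitory currents without a day–night difference, and survival through the endpoint.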